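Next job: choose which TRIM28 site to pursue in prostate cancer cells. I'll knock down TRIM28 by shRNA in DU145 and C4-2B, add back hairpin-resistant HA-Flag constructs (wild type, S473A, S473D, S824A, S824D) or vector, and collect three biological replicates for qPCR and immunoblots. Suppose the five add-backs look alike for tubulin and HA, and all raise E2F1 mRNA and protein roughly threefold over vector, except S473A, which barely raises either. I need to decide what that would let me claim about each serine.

Alanine removes a serine's ability to be phosphorylated, while aspartate supplies a fixed negative charge that roughly imitates phosphate. With endogenous TRIM28 depleted, each add-back tests whether that version can restore E2F1 expression.

Might S473A fail simply because it is a poor protein? Matching HA and tubulin signals exclude low abundance. Gross misfolding is unlikely too, since residue 473 lies in a flexible region and tolerates aspartate with full activity.

I could therefore claim that S473 matters for TRIM28's support of E2F1 mRNA and protein in these cells. Loss with alanine and rescue with aspartate strongly suggest that phosphorylation there is the relevant feature, although I haven't measured it directly. S473D matching wild type fits with the wild-type protein already being sufficiently phosphorylated.

Both S824 mutants rescue normally, so phosphorylation there is dispensable for this output under these conditions, and mimicking it adds nothing. That leaves its role after DNA damage untouched.

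I would pursue S473, starting with a phospho-S473 blot and then the responsible kinase.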